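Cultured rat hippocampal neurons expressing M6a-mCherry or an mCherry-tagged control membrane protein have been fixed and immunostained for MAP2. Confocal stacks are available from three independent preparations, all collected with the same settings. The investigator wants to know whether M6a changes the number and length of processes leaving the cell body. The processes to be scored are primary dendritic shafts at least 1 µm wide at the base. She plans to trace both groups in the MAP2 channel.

**1. When can a stain shared by both groups distort this kind of comparison?**

It does so when one group has structures that the stain reveals poorly. Membrane proteins such as M6a can induce tubules only 100–200 nm across, with little actin. Phalloidin misses their outer portions, and even DiI-C18 may leave them partly unlabeled, so the overexpressing cells lose the most from their totals. Fixation can also shorten or remove delicate protrusions. Measuring those structures calls for tracing the protein's tag against a matched membrane control and comparing living with fixed cells.

**2. Does that concern apply to her measurement?**

It does not, because she is scoring dendritic shafts at least 1 µm wide at the base. These are substantial processes supported by microtubules. They contain abundant MAP2 and are well preserved by routine fixation. Her M6a neurons may also carry fine tubules, but missing those would change neither the number nor the length of the shafts. MAP2 is the appropriate channel, and her existing stacks will serve.

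**3. How should she carry out the analysis?**

First, she should code the files to conceal the construct. She should then select transfected neurons by the same criteria in both groups, requiring a healthy cell body and dendrites that lie within the field and can be distinguished from those of neighbors.

Next, she should confirm the spatial calibration, count each qualifying MAP2-positive shaft leaving the soma, and trace it to its end, using a preset rule at branch points. For each neuron, she should record the count and calculate mean length as summed traced length divided by that count.

Finally, she should compare constructs within each preparation and report the differences with their uncertainty, treating preparations as the independent replicates. Her conclusion should be stated in terms of primary dendrites.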